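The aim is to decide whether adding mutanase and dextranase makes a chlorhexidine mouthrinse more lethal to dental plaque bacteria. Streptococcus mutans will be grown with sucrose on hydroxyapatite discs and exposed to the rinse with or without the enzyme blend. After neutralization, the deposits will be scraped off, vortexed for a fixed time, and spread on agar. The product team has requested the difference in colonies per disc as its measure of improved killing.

That difference will not be interpreted alone. Glucan-bound aggregates can survive vortexing, and digesting them may raise the colony yield per survivor enough to conceal improved killing.

The design will comprise vehicle (V), enzymes (E), chlorhexidine (A), and both (C), with neutralized rinse liquids also enumerated. Using mean log10 CFU, we will report E − V as an indicator of dispersal and (C − A) − (E − V) with a 95% confidence interval. A negative interaction will support enhancement only if dispersal is comparable with and without antiseptic.

The deciding check will be microscopy of the plated suspensions. If particle sizes differ, washed samples from every arm will be halved, and one half will be mildly sonicated. Because this approach is extrapolated from staphylococci, a pilot must establish a count plateau, no injury to a dispersed culture, and matching aggregate sizes and chain lengths.

A finding of no detectable improvement will require equal counts at matched dispersion. Otherwise, equal counts will be described as unchanged recoverable CFU, with masking possible but unproven.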